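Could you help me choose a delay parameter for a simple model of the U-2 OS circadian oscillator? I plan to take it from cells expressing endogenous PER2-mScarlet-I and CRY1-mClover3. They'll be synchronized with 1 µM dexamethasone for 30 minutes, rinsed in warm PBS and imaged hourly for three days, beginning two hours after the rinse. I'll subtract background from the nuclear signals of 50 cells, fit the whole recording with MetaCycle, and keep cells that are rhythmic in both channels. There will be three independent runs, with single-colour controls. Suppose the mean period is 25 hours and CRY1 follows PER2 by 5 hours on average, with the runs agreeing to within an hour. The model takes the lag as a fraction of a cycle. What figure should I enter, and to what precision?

Let's follow the signal from gene to fitted phase. We start with transcription, where dexamethasone can induce the PER genes acutely without doing the same to CRY1. Recording starts two hours after the rinse, so some of that extra PER2 could enter our fit and pull its phase. But the steroid has been washed out, PER2 turns over within hours, and the disturbance occupies only the first part of a three-cycle recording. To create a five-hour lag, it would have to outweigh the later cycles. A shift of roughly an hour or less is more plausible. Agreement between runs cannot exclude a shared bias, but we can check by refitting without the first 12 to 24 hours.

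Next, each fusion protein must mature before we see it, and molecules degraded before then are never counted. Could that add a false delay? Both tags mature in roughly an hour or less, and it is mainly the difference between them that matters. That is probably tens of minutes, or about 0.01 to 0.02 of a cycle.

The protein then enters the nucleus, leaving the cytoplasmic pool out of our measurement. Import and degradation are part of the clock, so they belong in a lag between nuclear proteins. At the camera, bleed-through could pull the two phases together, but these colours separate well, and the single-colour controls would reveal any leak big enough to matter. Finally, we keep the cells rhythmic in both channels, which are the ones in which a lag is defined.

So we divide 5 hours by the measured 25-hour period and enter 0.20 of a cycle, with nuclear CRY1 following nuclear PER2. An hour corresponds to 0.04 of a cycle, so we should quote about 0.20 ± 0.04, as a practical uncertainty rather than a formal confidence interval, and check the model from 0.16 to 0.24. A third decimal place would not be justified.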